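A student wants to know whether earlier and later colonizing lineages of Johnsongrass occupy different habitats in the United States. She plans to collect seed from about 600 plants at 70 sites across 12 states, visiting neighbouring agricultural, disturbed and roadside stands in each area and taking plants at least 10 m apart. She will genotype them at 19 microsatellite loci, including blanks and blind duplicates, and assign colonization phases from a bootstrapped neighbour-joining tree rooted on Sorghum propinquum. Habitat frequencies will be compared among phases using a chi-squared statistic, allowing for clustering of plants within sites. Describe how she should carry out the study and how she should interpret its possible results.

Geography could imitate a habitat shift if, for example, southeastern plants came mostly from fields and western plants mostly from roadsides. That would require habitat sampling to differ substantially among regions. Visiting neighbouring stands of all three types in each area largely prevents this, because each regional lineage has a chance to appear in every habitat under the same climate.

The tree needs more care, since branching order records relationship and only indirectly suggests arrival order. Sorghum propinquum is a parent of tetraploid Johnsongrass, and repeated introductions or gene flow from cultivated sorghum could move plants relative to that root. Modest mixing would mainly blur the groups and lower bootstrap support, whereas reversing their order would require whole lineages to be misplaced. Using only broad, well-supported groups and checking their distributions against dated herbarium records addresses this. Where the two disagree, the groups should be described as lineages of uncertain age.

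She can proceed with the design. She should record habitat and coordinates for each plant, sample habitats with similar effort, and keep the 10 m spacing to limit repeat collection of rhizome clones. She should genotype one seedling per mother, score alleles as present or absent because tetraploid dosage is uncertain, and use the blanks and duplicates to remove unreliable markers. Phases should be fixed before habitat is examined, and the chi-squared statistic assessed with a site-level cluster correction, supplemented by comparisons within areas. If earlier lineages are concentrated in fields and later ones in roadsides or disturbed ground, that supports a habitat shift during spread, while the reverse supports movement into agriculture. Similar frequencies would mean no detectable differentiation at this resolution. Any association describes present occupancy, and showing that it reflects adaptation would require reciprocal transplants.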